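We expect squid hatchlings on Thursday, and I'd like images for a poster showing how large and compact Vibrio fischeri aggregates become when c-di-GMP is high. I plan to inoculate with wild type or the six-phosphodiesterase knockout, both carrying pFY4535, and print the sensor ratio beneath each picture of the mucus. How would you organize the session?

Add separate hatchlings for both strains labeled only with constitutive GFP on pVSV102, and take your morphology pictures from them. Although pFY4535 works in culture, your knockout carrying it will form small, diffuse groups in squid, hiding how well it aggregates.

Match the doses, image at 3 hours, and record areas, compactness and counts, including zeros. Print wild type's ratio if its sensor aggregates match its GFP ones. The knockout's distorted groups may not reflect normal aggregates, so show its GFP image without a host ratio.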